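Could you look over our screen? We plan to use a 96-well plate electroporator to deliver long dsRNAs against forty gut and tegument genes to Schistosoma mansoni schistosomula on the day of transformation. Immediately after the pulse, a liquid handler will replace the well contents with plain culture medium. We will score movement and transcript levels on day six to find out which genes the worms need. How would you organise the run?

Skip the electroporator and keep each dsRNA in the culture at 30 µg/ml for all six days. Your medium exchange would leave gut transcripts nearly intact and tegument transcripts only halved, so you could miss real hits. Soaking typically removes over three quarters of both, and that is reason enough whether or not the worms get their dose by swallowing it. Experience varies among labs, so first compare both protocols by qPCR on a few targets, in two batches with irrelevant-dsRNA controls. If soaking is adequate and no weaker, screen that way.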